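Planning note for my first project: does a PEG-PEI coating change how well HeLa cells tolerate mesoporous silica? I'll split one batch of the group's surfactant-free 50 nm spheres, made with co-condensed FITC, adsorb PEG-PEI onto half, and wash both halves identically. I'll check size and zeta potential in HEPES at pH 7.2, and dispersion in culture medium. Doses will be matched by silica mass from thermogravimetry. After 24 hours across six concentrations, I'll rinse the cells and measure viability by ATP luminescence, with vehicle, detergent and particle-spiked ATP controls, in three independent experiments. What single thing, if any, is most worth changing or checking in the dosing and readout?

ATP viability assays are most straightforward with soluble compounds, where the stated concentration reaches the cells and the compound leaves the detection chemistry alone. Particles can depart from both conditions, so dose and signal each need examining.

On dose, matching total particle weight would give the coated group less silica. Thermogravimetry avoids this because the polymer burns off and the inorganic residue provides a common basis. Coating could also change aggregation and hence settling onto the cells, but dispersion is being checked in culture medium, and well-dispersed 50 nm spheres move mainly by diffusion. Greater adhesion or uptake of the cationic particles would be part of the coating's effect, as would any change in silica dissolution. Residual template, a common source of apparent silica toxicity, is excluded by the shared surfactant-free batch. Free PEI is toxic, but washing removes the unbound excess, and polymer released later is a property of an adsorbed formulation.

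On signal, FITC could interfere with a fluorescence assay, but luminescence uses no excitation light, and fluorescein absorbs only weakly across most of firefly luciferase's yellow-green emission. Particles could still scatter light, inhibit the enzyme or bind ATP, the last being particularly plausible for positively charged PEI. Rinsing removes most extracellular material, and the particle-spiked ATP controls test for these effects directly. The rinse also removes detached cells, which is appropriate when the endpoint is the surviving adherent population.

A lower ATP signal can reflect fewer cells or less ATP per cell. That would complicate a claim about the mechanism of death, but either indicates poorer tolerance, which is the question here. Vehicle and detergent controls anchor the scale, and six concentrations in three independent experiments give a reasonable comparison of the curves.

The remaining risk of a dosing or readout artifact being mistaken for a coating effect is low, and the experiment should go ahead unchanged.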